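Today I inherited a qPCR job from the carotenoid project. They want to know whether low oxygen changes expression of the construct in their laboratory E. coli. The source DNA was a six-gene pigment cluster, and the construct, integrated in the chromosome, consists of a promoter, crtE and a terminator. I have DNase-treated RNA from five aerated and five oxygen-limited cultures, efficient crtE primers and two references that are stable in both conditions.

Do I need more primers? I would if these cells carried the whole cluster, because stress can push co-transcribed genes different ways and crtE could not vouch for the rest. But only crtE went into this strain, so the construct has no other genes to disagree with it.

I'll run the standard assay, including no-template and no-reverse-transcriptase controls. For each culture, I'll normalize crtE to the reference mean to get ΔCq, then subtract the oxygen-limited average from the aerated average. That log2 fold change, with its confidence interval, answers their question.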